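Seeing more neurofilament-M-positive cells in an early chick retina, you might announce that there are more ganglion cells. You could be quite wrong, because the other neuronal classes pass through a phase of making this supposed ganglion cell protein. A marker earns its reputation in particular circumstances, and cells in other states may share it.

Now let us move to the stomach.

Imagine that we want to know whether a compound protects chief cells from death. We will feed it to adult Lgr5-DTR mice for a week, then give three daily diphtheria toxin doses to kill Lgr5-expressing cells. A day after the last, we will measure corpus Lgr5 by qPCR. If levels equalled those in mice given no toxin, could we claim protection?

Notice that we would be naming cells from one gene in a tissue busy rebuilding itself. Lgr5 is our neurofilament, and the surviving gland and isthmus cells are our other precursors. They can express it after injury, probably under the influence of R-spondin 3. We might therefore celebrate a useless compound.

What the retina cannot tell you is the size of the effect. With no protection whatever, Lgr5 can look normal at this time while chief cells are almost entirely gone. Evidence from different laboratories is mixed, so check with a toxin-only group. Then stain every group for gastric intrinsic factor and count positive cells per gland. Claim protection only if those cells disappear with toxin alone and remain, histologically intact, with the compound.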